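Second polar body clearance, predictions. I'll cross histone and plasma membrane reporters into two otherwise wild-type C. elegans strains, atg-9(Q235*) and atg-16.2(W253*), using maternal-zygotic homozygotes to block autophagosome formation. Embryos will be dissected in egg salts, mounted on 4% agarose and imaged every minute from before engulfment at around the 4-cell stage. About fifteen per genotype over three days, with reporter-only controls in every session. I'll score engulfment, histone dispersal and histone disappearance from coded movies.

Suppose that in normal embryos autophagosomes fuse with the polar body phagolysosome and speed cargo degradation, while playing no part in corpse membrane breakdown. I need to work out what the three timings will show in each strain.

Your two histone timings report different events. Dispersal occurs when the corpse membrane breaks and histone spreads through the phagolysosome, while disappearance follows loss of the fluorescent cargo. Bleaching or acid quenching could also dim it, but an acid-tolerant tag such as mCherry and your matched controls make that a minor concern. If autophagosomes contributed nothing, the interval from dispersal to disappearance would match controls.

Residual autophagosomes could give that same negative result, but enough would have to remain to support a nearly normal degradation rate. That is unlikely with an early stop in the only atg-9 gene and no wild-type maternal supply. The atg-16.2 stop should reduce the whole protein through nonsense-mediated decay, and ATG-16.1 only partly replaces it in autophagy, so any leakiness should shrink the delay without erasing it.

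I also considered whether atg-16.2 loss might delay dispersal independently of autophagosomes, since ATG-16 proteins help attach LC3 to other membranes. However, your strain retains ATG-16.1 and its WD40 domain, so lipidation is not abolished, and the remainder is likely to suffice for one small phagolysosome. A dispersal delay confined to this strain would point to that separate role.

Under your supposition, expect both strains to show normal engulfment and normal time to histone dispersal, followed by later histone disappearance. Use the interval from dispersal to disappearance as your main comparison, with atg-9 as the cleaner test and a possibly smaller delay in atg-16.2.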